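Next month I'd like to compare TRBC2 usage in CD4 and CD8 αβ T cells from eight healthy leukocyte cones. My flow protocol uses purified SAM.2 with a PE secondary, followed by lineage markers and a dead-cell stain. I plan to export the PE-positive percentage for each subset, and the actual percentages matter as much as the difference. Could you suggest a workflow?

Add JOVI.1 against TRBC1 before running the cones, because PE positivity alone can understate usage. Indirect SAM.2 separates less well than JX1.1 and sometimes marks only a little above a third of healthy T cells, where JX1.1 marks close to two-thirds. The evidence is modest and not consistent between labs, so pilot your own vial.

1. Check that the secondary binds only the anti-TRBC2 antibody and that JOVI.1 stays bright in the full mixture.
2. In several donors, display both chains on live, single CD3+TCRγδ− cells. Nearly everything should fall into two distinct single-positive clusters.
3. If many cells lack both signals while TRBC1 is clear, suspect missed TRBC2 and compare clones. If switching is impossible, try a titration and look again.
4. Divide each subset's TRBC2+ count by all its αβ T cells. Discarding double negatives will not correct the shortfall.

Should validation fail, these healthy cells allow an estimate from the TRBC1-negative fraction, marked as inferred, provided TRBC1 gives two clean peaks. If it succeeds, run all eight cones with the pair that separates best.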